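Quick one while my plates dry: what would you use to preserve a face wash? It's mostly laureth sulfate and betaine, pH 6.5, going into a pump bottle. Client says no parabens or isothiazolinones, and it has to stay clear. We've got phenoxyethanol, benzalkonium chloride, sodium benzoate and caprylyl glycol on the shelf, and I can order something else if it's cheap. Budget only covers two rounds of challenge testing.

I'd lower the pH to 4.8 to 5.0 with citric acid and use 0.5% sodium benzoate, 0.7% phenoxyethanol and 0.1% disodium EDTA. That gives broad coverage, normally stays clear and suits facial skin. The pH change matters because benzoate does very little at 6.5. EDTA is cheap and helps against Pseudomonas, a major risk in this kind of wash.

If the pH must stay at 6.5, use 0.9% phenoxyethanol, 0.3% caprylyl glycol and the same EDTA. That keeps you under the 1% EU and UK limit for phenoxyethanol, but leaves less margin against mold, particularly as surfactant micelles tie up some preservative. Skip the benzalkonium chloride, which complexes with laureth sulfate, losing activity and often clouding.

Dissolve the benzoate and EDTA in the water first, add the surfactants and phenoxyethanol, then acidify slowly. If you use caprylyl glycol, warm it gently and premix it with the phenoxyethanol. Add salt last, since both the pH and the preservatives can shift viscosity considerably.

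Before spending a challenge round, hold samples for two weeks at 4°C, room temperature and 40°C, checking clarity, viscosity and pH. Then submit the complete formula, fragrance included, for ISO 11930 testing.

If it passes, use round two on product aged in the pump bottle. If it fails, raise phenoxyethanol to 0.9% for bacteria, or lower the pH to about 4.6 and add 0.3% caprylyl glycol for yeast or mold. For the pH 6.5 version, my fallback would be adding 0.2 to 0.3% chlorphenesin and rechecking cold clarity.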